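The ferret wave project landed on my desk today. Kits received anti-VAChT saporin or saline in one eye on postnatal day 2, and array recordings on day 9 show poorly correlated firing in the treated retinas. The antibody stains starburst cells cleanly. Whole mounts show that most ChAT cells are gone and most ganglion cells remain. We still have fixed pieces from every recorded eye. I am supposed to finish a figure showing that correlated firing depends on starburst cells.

Finished today, this figure would assign to one cell class an effect that might involve two. Clean staining tells me where the antibody binds after fixation, but death depends on uptake and vulnerability in the living eye. Horizontal cells can be depleted as heavily as starburst cells while most ganglion cells survive and photoreceptors look normal. Our images never reached their layer.

So I'll section the spare pieces vertically at matched eccentricity and stain for ChAT, calretinin and Brn3a, with DAPI for thickness. The count that matters most is calretinin-positive horizontal cells along the outer edge of the inner nuclear layer, tallied on their own. For each class I'll compute 1 − (treated density / control density), from cells per millimeter with kits as replicates. Any surprise gets checked with calbindin, since faded expression can resemble death.

Evidence for this damage is limited, so our sections must decide. If horizontal cells are substantially depleted, my legend will say that the treatment disrupted correlated firing and that the starburst contribution is unresolved.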